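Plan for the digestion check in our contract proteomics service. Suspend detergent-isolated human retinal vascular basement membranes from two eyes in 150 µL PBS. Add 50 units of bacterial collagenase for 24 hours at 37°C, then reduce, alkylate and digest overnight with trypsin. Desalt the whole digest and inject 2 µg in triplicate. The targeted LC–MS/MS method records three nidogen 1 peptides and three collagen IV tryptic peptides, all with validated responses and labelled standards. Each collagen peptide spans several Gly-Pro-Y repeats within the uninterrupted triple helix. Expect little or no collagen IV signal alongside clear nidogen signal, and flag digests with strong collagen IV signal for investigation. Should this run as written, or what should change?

My first concern is whether the two proteins ought to behave so differently. They come from the same membranes and pass through the same tube, reduction, trypsin and desalting. What separates them is sequence. Bacterial collagenase cuts before glycine in Gly-Pro-Y repeats, and each monitored collagen peptide offers several such sites. A single cut removes that peptide from the targeted measurement, even though its fragments stay in the digest. Nidogen has no collagenous helix, so its peptides should survive. Little collagen IV signal is therefore what successful digestion should give, however abundant the protein was.

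Could I get that pattern for the wrong reason? Failed trypsin digestion or wholesale loss on the cartridge would take nidogen down too, while suppression or a missed retention window would show in the labelled standards. No pellet is deliberately discarded. The harder case is undigested collagen resisting trypsin and never reaching the instrument. But collagen IV has many interruptions elsewhere in its helix, and reduction and overnight trypsin should open enough of it to give signal if the collagenase had failed. Hydroxylation could shift peptide masses, but with validated responses I have no particular reason to doubt these targets.

Then I wonder about the enzyme conditions. Collagenase depends on zinc and calcium, and PBS may supply neither, but the enzyme normally carries bound metal and no chelator is present. Fifty units for 24 hours is generous for so little tissue, and reduction comes only afterwards. Contaminating proteases could nick nidogen, but that would weaken the required positive signal instead of producing a false pass. Triplicate injections measure only instrument repeatability, which is adequate for checking a digest.

I would run it as written. I am fairly confident that a good digest will show clear nidogen with little or none of these three collagen IV peptides, and that strong collagen IV signal is the right trigger for investigation.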